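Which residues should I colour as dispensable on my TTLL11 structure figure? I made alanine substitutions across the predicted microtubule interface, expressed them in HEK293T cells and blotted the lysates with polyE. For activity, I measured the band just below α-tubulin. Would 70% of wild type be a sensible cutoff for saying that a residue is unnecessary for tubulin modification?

Check that band's identity before choosing any cutoff. In these cells, TTLL11 also glutamylates an unidentified protein between α- and β-tubulin, and binding-defective mutants keep modifying it. You could be colouring essential contacts as dispensable.

Resolve the bands, locate both tubulins with their own antibodies and exclude the middle band. Divide β polyE by total tubulin, subtract the empty-vector value and scale to similarly corrected wild type at matched expression. The evidence is qualitative, so check that binding-defective I594W loses β signal while keeping the middle band.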